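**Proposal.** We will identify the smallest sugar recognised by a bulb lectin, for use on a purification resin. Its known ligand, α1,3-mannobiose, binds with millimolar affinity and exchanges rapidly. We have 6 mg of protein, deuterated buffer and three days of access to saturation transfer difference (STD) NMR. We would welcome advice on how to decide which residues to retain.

**Review.** Many readers will fear that slow release will suppress STD, but rapid exchange removes that concern.

Mine is that the available technique asks more of a residue than binding does, and such techniques undercount. Foamy virus reporters likewise overlook infected cells in which the viral activator they depend on is idle. Here the added demand is a resolved, nonexchangeable proton close to the protein. An inner mannose held by its hydroxyls might go unseen, and a resin made without it might capture little.

Please don't treat signals from the terminal mannose alone as proof of sufficiency. In sialyllactose, an unseen neighbour can form about 30% of the interface. Whether yours does needs testing. Compare the parent, α1,6-mannobiose and methyl α-mannoside, each at 2 mM with 25–50 µM lectin and 2 s saturation. Three positives would show that one mannose suffices. If only the parent binds, confirm by competition and put the α1,3 disaccharide on the resin.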